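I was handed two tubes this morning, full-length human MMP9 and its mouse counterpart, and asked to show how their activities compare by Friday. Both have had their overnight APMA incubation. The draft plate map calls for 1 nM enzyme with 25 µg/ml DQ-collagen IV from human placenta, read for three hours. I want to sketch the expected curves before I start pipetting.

My instinct is to draw two similar curves, but that collagen is human, and mouse MMP9 reportedly leaves it without detectable digestion at this concentration. I should draw the human curve climbing and the mouse curve lying on the blank, even if both tubes are good. Support for this is slim, so I'll keep those wells as a check. The real comparison needs DQ-gelatin, which both enzymes cut. I'll dilute each until initial rate scales with concentration, subtract the blank slope, and divide by enzyme concentration. If mouse also fails there, I'll question the preparation.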